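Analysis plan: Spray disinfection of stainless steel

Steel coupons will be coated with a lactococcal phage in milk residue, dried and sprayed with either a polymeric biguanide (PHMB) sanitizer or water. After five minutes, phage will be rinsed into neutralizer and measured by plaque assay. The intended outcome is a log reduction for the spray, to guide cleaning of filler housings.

In suspension, PHMB can produce inconsistent titers that make single plates misleading, which is reason to check on steel. Additional coupons will cover 10, 20 and 30 minutes, with each serial dilution titered individually. Neutralized spray must recover added phage about as well as water does, or we will improve neutralization and start again.

Should titers rebound or diverge across dilutions beyond the water coupons' variability, we will give only minimum survival, using the largest well-supported titer from five minutes onward. If they agree, we will give the log reduction in plaque-forming units.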